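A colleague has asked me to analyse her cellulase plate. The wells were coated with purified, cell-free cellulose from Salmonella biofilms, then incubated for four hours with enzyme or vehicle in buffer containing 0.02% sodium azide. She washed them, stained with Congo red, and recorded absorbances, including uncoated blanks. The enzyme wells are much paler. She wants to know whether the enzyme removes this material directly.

So little azide would worry me if it were meant to silence a living biofilm, which can take several percent. Cells left active could then disperse themselves and imitate direct attack. But these coatings are purified cellulose, with no cells to respond, and the azide is simply preserving the buffer.

I will subtract the blanks and calculate percent remaining as 100 × enzyme absorbance / vehicle absorbance. If the loss is consistent across replicates, I can report that the enzyme preparation removes the coating directly.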